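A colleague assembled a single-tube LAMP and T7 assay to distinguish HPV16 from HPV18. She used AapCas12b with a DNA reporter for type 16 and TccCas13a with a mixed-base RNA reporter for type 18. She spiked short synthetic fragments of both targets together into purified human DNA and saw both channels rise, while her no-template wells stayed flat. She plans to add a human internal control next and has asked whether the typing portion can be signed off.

Sign-off should wait for one missing reaction, which is abundant type 16 target alone. Activated AapCas12b can digest mixed-base RNA reporters, so a single infection might be called a coinfection. Her double-positive wells would conceal this, and her blanks leave Cas12b inactive. The pairing has been reported both with and without interference, so she should check as follows.

1. Run that reaction in the full mixture and watch the type 18 channel. Also challenge every reporter with every activated enzyme at assay temperature, against no-target controls. For Cas12b, use roughly 100 nM enzyme and guide, excess target and 1 µM reporter in amplification buffer. If there is no crosstalk, TccCas13a can keep type 18.

2. Otherwise, give type 18 to HheCas13a with poly(U), an RNA that AapCas12b spares, and use poly(T) for type 16. Screen primers and guides and establish that HheCas13a works in one pot, since it sometimes fails there. Repurifying AapCas12b will not help, and neither will BrCas12b, which also cuts RNA.

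3. Use TccCas13a and the mixed-base reporter for the human control. If Cas12b lights this channel, a type 16 signal must itself establish sample validity. A wholly dark test is invalid. Reduce the poly(U) concentration if TccCas13a's modest cleavage of it is troublesome.

4. Incubate initially for one hour at 56 °C with 80 nM of each enzyme–guide complex, 4 µM DNA reporter, 1 µM poly(U) and 2 µM mixed-base reporter.

5. Test no target, all single targets and all combinations. Subtract the no-target background, then divide by each channel's largest corrected signal. Approval depends on abundant type 16 leaving type 18 at baseline. Replace the reporter if an unwanted signal there requires activated Cas12b and persists without Cas13a.

Evidence for the three-channel format is narrow and covers only clean DNA. Crude swabs and trace type 18 amid abundant type 16 need separate validation, and a different temperature, buffer or Cas12 needs a fresh reporter screen.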